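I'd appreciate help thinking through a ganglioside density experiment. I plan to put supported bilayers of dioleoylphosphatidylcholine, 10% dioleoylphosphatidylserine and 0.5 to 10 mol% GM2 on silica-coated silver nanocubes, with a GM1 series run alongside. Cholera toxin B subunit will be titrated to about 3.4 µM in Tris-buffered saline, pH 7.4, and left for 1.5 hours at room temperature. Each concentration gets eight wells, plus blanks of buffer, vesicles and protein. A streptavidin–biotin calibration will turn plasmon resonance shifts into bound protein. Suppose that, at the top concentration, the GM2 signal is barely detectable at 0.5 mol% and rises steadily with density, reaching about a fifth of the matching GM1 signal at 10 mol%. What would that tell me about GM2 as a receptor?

Your GM2 stock deserves the first look, because it could carry some GM1. However, a fifth of a crowded protein layer is roughly one pentamer per 400 lipids. Even at one GM1 per pentamer, that needs about 0.25 mol% GM1, or 2.5% contamination of your stock. Trace contamination could contribute, but is unlikely to explain the signal with well-purified material, so check the lot's GM1 content.

The protein might also stick to phosphatidylserine or exposed silica, but those are common to the whole series, and your near-zero signal at 0.5 mol% puts a low ceiling on that background. Tris and salt should not interfere with the sugar-binding site, and any streptavidin calibration factor cancels in the GM2 to GM1 ratio.

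I would read GM2 as a real but weak receptor whose binding depends on density. It lacks GM1's terminal galactose, so individual contacts are short-lived, and higher density probably lets the pentamer hold several at once. Your one fifth describes the amount bound at 3.4 µM and should not be read as relative affinity. GM1 at 10 mol% is probably limited by protein crowding while GM2 may be unsaturated, so the affinity gap is likely far greater than fivefold.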